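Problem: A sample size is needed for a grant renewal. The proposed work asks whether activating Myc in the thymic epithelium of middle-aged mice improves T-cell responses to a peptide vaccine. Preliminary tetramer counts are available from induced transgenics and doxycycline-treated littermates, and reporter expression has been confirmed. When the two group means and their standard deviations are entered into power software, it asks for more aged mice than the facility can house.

Likely cause: Powering on the difference between genotypes treats every transgenic as having a restored thymus, yet roughly two thirds fail to regrow despite normal reporter expression. With a responding fraction p, the difference falls to p times its size and the required number rises by about 1/p².

Remedy: Budget for screening, and power the study on responders. Calibrate thymic ultrasound volume against cell counts in unvaccinated young, aged and induced mice, then set and validate an enlargement cutoff. Classify all animals before vaccination. Analyze enlarged transgenics against unenlarged transgenics and treated littermates separately, and include young controls.

For a provisional responder effect, divide the preliminary difference by p. Calculate n from that effect and induce at least n/p, adding a margin for chance and deaths. Start with p = 0.35, but replace it with your own scan data, because it is weakly supported.

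Check: Unenlarged mice should resemble littermates. If enlarged mice do too, the benefit may really be small. Compare baseline health, and retain the response fraction and pooled comparison in the analysis plan.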